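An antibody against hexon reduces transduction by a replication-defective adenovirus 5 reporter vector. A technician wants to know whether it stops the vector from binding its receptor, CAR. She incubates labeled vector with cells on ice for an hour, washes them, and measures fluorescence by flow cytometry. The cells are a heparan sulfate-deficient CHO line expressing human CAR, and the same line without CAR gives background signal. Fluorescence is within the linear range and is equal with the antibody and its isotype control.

The usual approach compares binding on ice, and its weakness is that it sees only contacts that form in the cold. Whether that matters follows from what produces the signal.

Washed cells show the sum of background, particles tethered to heparan sulfate, and particles held by receptor. When tethering dominates and firm receptor binding needs warmth, as may happen with cytomegalovirus, an inhibitor can weaken attachment without changing that sum. One must then count particles at 37°C and score penetration separately.

Here the cells have no heparan sulfate, and removing CAR leaves only background. The tethering term therefore drops out, and the specific signal reports the very interaction she is asking about.

She can proceed with the ordinary calculation. She should subtract the fluorescence of CAR-negative cells from each reading, divide the antibody value by the isotype value, and average across independent replicates. A ratio near one at the neutralizing dose means that the antibody leaves CAR binding intact in this assay. She needs no warm arm to report that, and can move on to uptake and trafficking.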